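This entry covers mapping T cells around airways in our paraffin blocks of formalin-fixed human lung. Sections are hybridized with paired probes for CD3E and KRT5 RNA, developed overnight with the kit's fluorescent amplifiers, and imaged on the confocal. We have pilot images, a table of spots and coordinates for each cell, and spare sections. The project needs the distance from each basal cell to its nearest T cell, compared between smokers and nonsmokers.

1. Tune the hairpin concentration before measuring distances, starting at 6 nM each. Overnight hybridization chain reaction (HCR) at the standard 60 nM can produce nonspecific spots, and false T cells shorten nearest-neighbor distances.
2. Stain adjacent sections at 6, 20 and 60 nM, each with a no-probe control, because evidence for the lower dose is limited. Adopt the lowest that preserves known positive cells. Include a hairpin-free section to reveal autofluorescence.
3. Heat hairpins separately at 95 °C for 90 seconds and cool for 30 minutes in darkness so they fold properly. For 6 nM, add 1 µL of each of the four 3 µM stocks to 496 µL of amplification buffer.
4. Incubate for 12 to 16 hours in darkness at room temperature, since stopping early dims true spots in autofluorescent lung. Wash, stain nuclei and quench.
5. Exclude cells that glow in a dye-free channel, count spots within expanded nuclear outlines, and threshold each marker at its distribution's upper tail.
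6. Calculate distances once the images support the calls and double positives are rare, because misclassified cells distort the map.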